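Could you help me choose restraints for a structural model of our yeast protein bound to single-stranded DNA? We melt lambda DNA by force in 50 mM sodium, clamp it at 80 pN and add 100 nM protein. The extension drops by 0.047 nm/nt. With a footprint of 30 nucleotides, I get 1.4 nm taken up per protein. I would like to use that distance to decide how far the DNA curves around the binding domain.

A force-melted duplex usually still has both strands, one taut and one slack. If your protein couples them, each bears 40 pN, and the tether shortens without curving around anything. Hold back the 1.4 nm restraint and proceed as follows.

1. Predict that shortening from x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Until you have your own fit, use L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. The difference x(80) − x(40) is about 0.05 nm/nt, essentially your entire signal. That favors coupling without proving it.

2. Make the decisive measurement. Attach both beads to one strand, remove the other with exonuclease, check the bare curve, and repeat under identical conditions. The real compaction could be an order of magnitude smaller.

3. Confirm binding. Washout gives koff, and the observed binding rate at concentration c gives kon = (kobs − koff)/c. Occupancy is c/(c + koff/kon).

4. Derive restraints from the single strand across several forces, since high tension suppresses wrapping. Equilibrate at high force and fit a rapid release curve to separate contour length from persistence length, allowing for secondary structure below about 10 pN.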